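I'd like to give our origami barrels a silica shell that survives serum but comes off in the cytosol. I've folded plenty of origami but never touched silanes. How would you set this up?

I'd use a thin shell of bis(triethoxysilylpropyl) disulfide (BTDS), whose bridges are cleaved by millimolar cytosolic glutathione but largely spared in serum. Leave out the usual TEOS, since even a minor share can keep the shell from opening, probably by condensing ahead of the bulkier BTDS. This may not hold everywhere, so check a blend alongside.

1. Exchange purified barrels into dilute Tris, pH 8, with 3 to 5 mM MgCl2. Use 50 µL at 50 nM, roughly 0.75 mM DNA phosphate.
2. Add six equivalents of the cationic primer TMAPS per phosphate and shake for 15 minutes.
3. Add 125 equivalents of undiluted BTDS (about 2.2 µL) to offset its slow growth. Run a TEOS-only control at 15 equivalents for six hours.
4. Rotate at room temperature, sampling at two and four days, then remove free silane by buffer exchange. Choose the earliest coating that survives EDTA by TEM, and expect to need all four days.
5. Compare 10% serum, 10 mM glutathione and buffer alone at 37 °C for 48 hours. Follow with EDTA so that exposed barrels fall apart. Make glutathione fresh and adjust it to pH 7.4.

Keep silanes dry, dilute TMAPS and TEOS in anhydrous alcohol just before use, and work in plastic tubes in a hood. If barrels clump, reduce the silane or finish with PEG-silane.

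Expect erosion over hours to days. Most particles will also stay in endosomes, so plan an escape strategy, and use electroporation or microinjection to test cytosolic opening separately.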